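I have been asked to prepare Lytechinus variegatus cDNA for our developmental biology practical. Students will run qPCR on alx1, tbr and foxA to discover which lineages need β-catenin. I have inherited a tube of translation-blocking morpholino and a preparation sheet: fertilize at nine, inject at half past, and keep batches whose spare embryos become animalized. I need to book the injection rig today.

That half hour bothers me, since whatever protein accumulates will survive the injection. In Paracentrotus lividus, skeletogenic genes need β-catenin, yet about 20 minutes of synthesis brings their transcripts close to control levels. Those embryos still animalize, so the sheet's quality check would not protect my students from wrongly concluding independence.

I'll inject the eggs first and add sperm afterward. I can't assume Lytechinus keeps the same schedule, so I'll also prepare half-past and uninjected siblings and compare them before class. Transcripts lost only with egg injection will count as dependent.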